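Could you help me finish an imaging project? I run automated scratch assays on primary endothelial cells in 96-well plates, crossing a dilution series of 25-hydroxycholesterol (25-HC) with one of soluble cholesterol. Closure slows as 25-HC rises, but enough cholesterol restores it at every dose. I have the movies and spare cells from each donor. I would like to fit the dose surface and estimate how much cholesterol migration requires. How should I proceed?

Your surface might describe how much cholesterol cancels 25-HC, which could differ greatly from what migration requires. Cotreatment can switch repressed SREBP-2 targets back on, and the movies would look the same either way. This is known from T cells, so check your endothelial cultures before fitting.

Prepare companion wells for each donor with vehicle, each sterol separately and the mixture, using dose pairs that restore closure. Harvest during the imaging window and run qPCR for LDLR, HMGCS1, FDFT1 and DHCR7. Subtract reference Ct from target Ct to obtain ΔCt, then express 2^(−ΔCt) as a fraction of that donor's vehicle value. Plot closure against expression.

Wounds closing while the genes stay repressed would suggest that cholesterol bypasses the block. If the genes rebound too, label your fit as reversal of 25-HC inhibition. It cannot separate supplied cholesterol from restarted synthesis or neutralised oxysterol, and it leaves upstream metabolites in play.

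Next, try atorvastatin doses around 5 µM with and without 250 µM mevalonate for separate evidence of pathway dependence. Measure cell cholesterol before describing any deficit.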